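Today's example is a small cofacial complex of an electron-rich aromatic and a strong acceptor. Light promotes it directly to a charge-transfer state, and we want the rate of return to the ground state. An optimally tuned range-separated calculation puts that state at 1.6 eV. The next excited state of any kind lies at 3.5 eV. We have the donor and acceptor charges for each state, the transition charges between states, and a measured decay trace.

Before choosing a formula, look at the neighbours. When a charge-transfer state sits within a few tenths of an electronvolt of local excitations, mixing can contaminate its transition charge with the ground state. A pairwise calculation can then greatly exaggerate recombination, and you need to treat all the states together.

Here the nearest other excited state is 1.9 eV higher. Neither of our two states has a close neighbour to mix with, so we use ordinary two-state fragment charge difference.

First, form the donor-minus-acceptor charge difference for the ground state, Δq₁₁, and for the charge-transfer state, Δq₂₂. Get the off-diagonal element, Δq₁₂, from the transition charges, keeping the same fragment definitions.

Second, take the vertical energy gap, ΔE, at that geometry and evaluate

|V| = |ΔE Δq₁₂| / √[(Δq₁₁ − Δq₂₂)² + 4Δq₁₂²].

The charge units cancel, so a gap in electronvolts gives you a coupling in electronvolts.

Third, relax both states and obtain the driving force with state-specific solvation. Linear-response solvation can leave the charge-transfer energy too high. You will also need the solvent and internal reorganization energies and an effective vibrational frequency.

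Fourth, confirm that the states are localized and the coupling is weak enough for a nonadiabatic rate. If so, put these quantities into the Marcus–Levich–Jortner expression.

Finally, compare the predicted decay with the trace, allowing for any other decay channels. Remember that an inverted-region rate is very sensitive to driving force and reorganization energy, so agreement supports your coupling only indirectly.

Reports differ on how widely pairwise couplings fail in crowded spectra, so inspect the state energies and characters whenever you take up a new complex. For this isolated pair, two states should suffice.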